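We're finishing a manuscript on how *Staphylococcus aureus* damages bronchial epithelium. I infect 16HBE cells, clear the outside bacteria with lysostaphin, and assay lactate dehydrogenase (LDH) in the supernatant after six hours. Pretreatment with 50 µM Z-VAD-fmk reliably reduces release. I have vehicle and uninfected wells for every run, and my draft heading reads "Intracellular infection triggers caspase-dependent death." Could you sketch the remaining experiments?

The usual finish is to show equal bacterial loads and mention host cathepsins and calpains, but that overlooks a target in the bacterium. Z-VAD-fmk inhibits staphopain A, a secreted protease that promotes death with blebbing and annexin V staining. Without it, expect most six-hour lysis to disappear while invasion, phagosomal escape and early growth stay normal. Partial inhibition could therefore produce your result with identical counts.

Here is what I would do.

1. Confirm which cysteine proteases your strain secretes.
2. Measure purified staphopain A activity on a fluorogenic substrate across a drug series bracketing 50 µM. Include vehicle, enzyme-free wells and the stronger inhibitor E-64. Rescue of cells by its relative E-64d would also be ambiguous.
3. Give priority to infections with the parent strain, a staphopain A mutant and its complemented derivative, each with drug or vehicle. Correct each reading with its uninfected counterpart, then use protection = 1 − (drug LDH / vehicle LDH). Protection remaining in the mutant points to another target. Protection that vanishes fits either direct inhibition or caspases working downstream. Use live infections, because the enzyme kills only with bacteria in the cytosol.
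4. Add eight- and ten-hour samples, and later ones if necessary. The mutant kills late, and you cannot measure rescue until there is lysis to prevent.
5. Infect caspase-knockout cells, and image a caspase reporter alongside a membrane-impermeant dye to see which signal comes first. Caspases switch on late in staphopain-driven death, so activation alone is insufficient.

How much the drug inhibits staphopain inside cells is unknown, and the strain comparison and knockouts are reasoned proposals. Your heading could still prove right. Until then, replace it with a description of the drug effect, and write: "Treatment lowered six-hour LDH release by X%. Since Z-VAD-fmk inhibits staphopain A as well as caspases, caspase dependence remains unproven."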